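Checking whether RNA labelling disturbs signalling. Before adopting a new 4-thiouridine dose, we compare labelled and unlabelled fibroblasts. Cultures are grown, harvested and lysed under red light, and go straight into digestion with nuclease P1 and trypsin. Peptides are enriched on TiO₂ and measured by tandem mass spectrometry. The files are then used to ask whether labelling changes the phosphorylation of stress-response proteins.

When UVA crosslinks 4-thiouridine RNA to protein, P1 digestion and TiO₂ enrichment can yield a two-phosphate nucleotide (+385.9916 Da) as the leading adduct. These cultures saw only red light, which does not drive that reaction, so ordinary phosphoproteomics applies.

1. Search for phosphorylation (+79.9663 Da) on serine, threonine and tyrosine. Nucleotide adducts would only add opportunities for false matches.

2. Filter at 1% false discovery rate and score localisation, because identifying a peptide does not establish its site.

3. Compare normalised intensities across replicates to distinguish labelling effects from culture variation.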